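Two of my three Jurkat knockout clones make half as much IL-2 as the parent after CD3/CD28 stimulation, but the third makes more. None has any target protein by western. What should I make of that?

You can't yet conclude that the gene affects IL-2. The likeliest explanation is clonal variation: Jurkat is heterogeneous, and even unedited subclones can differ severalfold in IL-2 output. Two down and one up could easily happen with no knockout effect.

I'd consider these causes, in order:

- The clones differed before editing. Stain for CD3 and CD28, since surface levels vary, and compare with PMA/ionomycin stimulation (about 20 ng/mL and 1 µM). If the differences vanish, they lie in the receptors or early signalling, though your target could act there too.
- The high clone retains some function. An in-frame deletion, skipped exon or downstream start can leave protein your antibody misses. Sequence the alleles in all three and try an antibody against another region.
- One or more clones carry an off-target edit or have adapted to the loss. Fresh knockouts with independent guides address both.

The quickest decisive experiment is to skip cloning. Electroporate the parent with Cas9 RNP using two or three guides separately, plus a safe-harbour control, and confirm at least 80% knockout after five to seven days. Stimulate 100,000 cells per well with plate-bound anti-CD3 at 0.1, 1 and 10 µg/mL plus 1 to 2 µg/mL soluble anti-CD28, and measure IL-2 at 18 to 24 hours. Repeat on three days, matching viability and culture density beforehand, since overgrown Jurkats respond poorly. The titration matters because a saturating stimulus can hide a modest effect.

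If the pools all shift the same way, believe that direction. If they match the control, the gene probably has little effect under these conditions.

If you can't get good pools, put the cDNA back into each clone at roughly normal levels and compare it with the same clone carrying empty vector. A real requirement should show up as increased IL-2 on rescue, possibly even in the high clone. Keep all three in your analysis, and compare any future clones with six or so control clones rather than the bulk parent.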